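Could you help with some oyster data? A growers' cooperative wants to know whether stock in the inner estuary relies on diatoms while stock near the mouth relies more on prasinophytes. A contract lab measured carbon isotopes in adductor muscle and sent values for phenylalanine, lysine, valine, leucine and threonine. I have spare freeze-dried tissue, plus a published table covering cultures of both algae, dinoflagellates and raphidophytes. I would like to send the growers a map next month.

A quick map could colour beds as diatom or prasinophyte when your measurements cannot tell the two apart. Your report omits isoleucine, on which that distinction appears to depend. A missing lysine value would have mattered far less.

1. Ask the lab today whether isoleucine can be recovered from the original runs.

2. Meanwhile, build two linear discriminant models from the cultures, one using your five amino acids and one adding isoleucine. Recentre for each by subtracting the sample's own panel mean, then drop one column.

3. Leave out each culture in turn and count swaps between diatoms and prasinophytes. Support for this weakness is limited to one library, so let your counts decide.

4. If swaps are common without isoleucine, submit the spare tissue for all six, and centre the oysters exactly like the cultures. Otherwise, proceed with five.

5. If needed measurements cannot arrive in time, map individual centred amino acids and leave the algae unnamed.

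Flag oysters far from all clusters, since cyanobacteria and other estuarine foods are unrepresented. Tell the growers that a match shows similarity and gives no dietary percentage.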